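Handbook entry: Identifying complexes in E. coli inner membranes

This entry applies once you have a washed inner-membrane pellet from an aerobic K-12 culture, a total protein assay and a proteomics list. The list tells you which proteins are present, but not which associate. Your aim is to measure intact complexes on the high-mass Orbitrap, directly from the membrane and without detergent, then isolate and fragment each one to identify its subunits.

Most people would first remove all glycerol and add glycerol carbonate or 3-nitrobenzyl alcohol, as for synthetic liposomes. Those strong superchargers suit up to 1,000 lipids per protein. Native membranes have about 30–50, so milder supercharging should suffice. Their crowded vesicles also tend to aggregate and interrupt the spray. Use plain glycerol, which both supercharges mildly and stabilizes membranes.

1. Homogenize in 500 mM ammonium acetate. Form vesicles by nitrogen cavitation near 750 psi for 20 minutes on ice, avoiding sonication's local heating. Adjust pressure until light scattering shows uniform 100–200 nm diameters.
2. Clean up on a 100 kDa filter. Make the final sample about 300 μg/mL protein in 500 mM ammonium acetate with **5% (v/v) glycerol**. This matters most, because the spray must release complexes and survive about 2,000 microscans per fragmentation spectrum.
3. Spray from uncoated 4–5 μm emitters with a platinum wire at 1.2–1.5 kV. Keep size and position constant, since supercharging depends on initial droplet diameter.
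4. Start at −160 V desolvation and 300 °C, with about 5 V in the collision cell. Complexes must emerge in the source to be available for isolation.
5. Run a glycerol-free aliquot at identical settings. Check whether glycerol gives more resolved complexes without collision-cell activation and a signal lasting the whole acquisition. Judge concentration changes likewise, because 5% rests on limited evidence and the lipid-ratio explanation is unproven.
6. Identify isolated complexes by combined electron-capture and collisional fragmentation. Separately eject subunits to confirm that masses and charges sum to the precursor and expected cofactors remain.

Detection favors abundant proteins with large exposed regions, so a missing, deeply embedded complex may still be plentiful.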